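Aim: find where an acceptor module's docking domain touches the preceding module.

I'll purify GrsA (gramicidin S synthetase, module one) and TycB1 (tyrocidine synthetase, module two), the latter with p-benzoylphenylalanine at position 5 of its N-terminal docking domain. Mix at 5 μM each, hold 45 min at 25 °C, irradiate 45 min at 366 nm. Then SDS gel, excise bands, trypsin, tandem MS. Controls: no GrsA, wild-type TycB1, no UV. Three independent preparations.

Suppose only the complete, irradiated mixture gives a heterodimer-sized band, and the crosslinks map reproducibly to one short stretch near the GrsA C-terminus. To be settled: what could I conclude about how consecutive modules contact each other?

GrsA and TycB1 come from different assembly lines, as TycB1's natural donor is TycA. Could this pair dock in a way that natural partners never do? That would be a real concern if the donors were unrelated or the pair were inactive. However, GrsA and TycA are close homologues with the same domain order and the same job: both activate and epimerise phenylalanine, then pass it to a proline-specific module. GrsA also works with TycB1, making the D-Phe-Pro dipeptide that is released as a diketopiperazine. The pair therefore docks productively, and its mixed origin is no reason to discount the map.

The controls support a specific contact. Dependence on UV and benzoylphenylalanine shows that the probe makes the link, and dependence on GrsA argues against a TycB1 homodimer of similar size. Tandem MS identifies the partner directly. Random collisions at 5 μM would be expected to label scattered surface sites, whereas three preparations give the same short stretch, in the region where a donor's communication domain lies.

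Benzophenone inserts into C–H bonds within a few ångströms of its carbonyl, which means roughly 10 Å from the probe's backbone. The result thus places residue 5 beside the mapped stretch in the complex. As the crosslinks accumulate over 45 minutes, they report proximity without measuring affinity or lifetime.

The conclusion is that the N-terminal docking domain of the acceptor directly contacts the C-terminal region of the donor, with TycB1 position 5 at or immediately next to the interface. This supports a model in which consecutive modules on separate proteins recognise each other through their terminal regions, and it is a reasonable guide to the corresponding TycA–TycB1 contact. One probe position supplies one anchor point for a structural model. Moving the probe along the docking domain would extend that to the orientation and extent of the interface.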